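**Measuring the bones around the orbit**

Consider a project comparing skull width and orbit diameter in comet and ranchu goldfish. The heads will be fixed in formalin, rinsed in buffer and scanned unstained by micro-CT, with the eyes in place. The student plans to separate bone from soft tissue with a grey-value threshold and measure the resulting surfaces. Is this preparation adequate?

A hasty verdict would call for removing the lenses, adding a needless dissection beside the very bones to be measured.

That precaution belongs to heads stained with Lugol's iodine. In those, the lenses accumulate stain and can give rise to artefacts, an effect known just anecdotally in goldfish and bamboo sharks. Lenses are then best removed before staining, with the eye cups retained, provided intact eyes are not needed. When the eyes matter or the specimen is unique, a stained spare is first scanned with and without its lenses to learn whether the target region suffers.

These heads, however, are scanned unstained. Their lenses never encounter iodine and absorb X-rays much less strongly than bone does, so there is no iodine-laden lens to disturb the image. The skull supplies its own contrast through its mineral content.

The preparation is therefore adequate. Leave the eyes in, scan both breeds at the same settings, apply a consistent bone threshold, and measure the skulls as planned.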